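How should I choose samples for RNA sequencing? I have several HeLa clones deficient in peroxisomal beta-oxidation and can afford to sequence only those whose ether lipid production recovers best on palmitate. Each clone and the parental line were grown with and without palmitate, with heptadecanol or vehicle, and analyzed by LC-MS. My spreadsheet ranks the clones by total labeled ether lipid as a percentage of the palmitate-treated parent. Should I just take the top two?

Rebuild the ranking first. Palmitate depresses parental ether phosphatidylcholine (PC) labeling, which shrinks your denominator. In deficient cells, ether PC stays put while ether phosphatidylethanolamine (PE) can recover almost completely, so totals also blunt each clone's fold response.

Use PE(O-39:7), normalized to the PE standard and protein, minus its matched no-heptadecanol background. Choose clones that rise clearly above their own unsupplemented values and approach the parent, checking against both treated and untreated parental cells. List PC(O-37:4) in its own column. Because the supporting evidence is narrow, confirm your choices with other labeled ether PE species before sequencing.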